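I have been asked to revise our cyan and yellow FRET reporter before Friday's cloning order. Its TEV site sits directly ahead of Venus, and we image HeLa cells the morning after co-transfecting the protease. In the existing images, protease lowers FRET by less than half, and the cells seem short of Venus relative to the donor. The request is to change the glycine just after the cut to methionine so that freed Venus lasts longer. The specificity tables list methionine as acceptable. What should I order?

Fully cut reporter gives almost no FRET, so what remains measures uncut substrate. I need R = E(with protease)/E(without protease), using single-cell efficiencies corrected for bleed-through and direct acceptor excitation. Our R exceeds one half, so most of the reporter survives the night, probably because folded Venus obstructs the site.

That makes methionine a bad bet, whatever purified enzyme tolerates. With first-order cleavage, a variant with relative rate f leaves R^f. If R is 0.6, a roughly tenfold slowdown gives 0.95, which is hardly any cutting.

I will keep glycine and order a charged spacer of about ten residues, such as one containing FLAG, between the site and Venus. I expect nearly complete cleavage and better survival of Venus. I will titrate protease plasmid and compare both constructs at one subsaturating dose, looking for R near zero, little scatter, and a calibrated donor-to-acceptor ratio near one.

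The evidence for this fix is narrow, so that comparison matters. Degradation is also only a suspicion, which I can test with a proteasome inhibitor.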